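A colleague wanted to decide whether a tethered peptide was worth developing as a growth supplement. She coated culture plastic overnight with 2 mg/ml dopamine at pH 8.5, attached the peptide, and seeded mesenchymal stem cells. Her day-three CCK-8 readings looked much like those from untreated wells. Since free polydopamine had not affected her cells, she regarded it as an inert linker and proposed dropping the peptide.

Add polydopamine-only wells and judge the peptide against those. On good culture plastic, this coating alone tends to boost early attachment but slow division, so signal starts above untreated wells and drops below them over 24–72 hours. Her peptide could be offsetting that loss. Harmless free material proves little, because the slowing requires contact with the film. Read all three surfaces at 6, 24, 48 and 72 hours, and divide blank-corrected signal by DNA-derived counts, expecting fewer, equally active cells on polydopamine alone. Not every laboratory sees this, so she should verify it before deciding.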